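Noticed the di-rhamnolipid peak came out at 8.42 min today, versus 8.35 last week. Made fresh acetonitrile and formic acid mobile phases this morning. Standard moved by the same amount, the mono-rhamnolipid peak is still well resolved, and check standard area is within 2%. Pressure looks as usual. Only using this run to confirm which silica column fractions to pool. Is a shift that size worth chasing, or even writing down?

No, it isn't worth chasing. A shift of 0.07 min is under 1%, which is ordinary after making fresh mobile phase, since a tiny difference in composition is enough to cause it. The standard moved with the sample, so your peak assignment holds, and the resolution, area and pressure all say the system is fine.

It is worth one line in the notebook, such as "Fresh mobile phases, di-rhamnolipid 8.42 min (previously 8.35), standard shifted equally, check area within 2%." Then assign the peaks against today's standard and go ahead and pool your fractions.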